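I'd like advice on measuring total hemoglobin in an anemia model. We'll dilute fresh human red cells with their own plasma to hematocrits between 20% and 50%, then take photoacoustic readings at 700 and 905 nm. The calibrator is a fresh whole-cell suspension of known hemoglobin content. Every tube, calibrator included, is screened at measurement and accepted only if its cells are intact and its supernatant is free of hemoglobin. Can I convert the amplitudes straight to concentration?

Yes, use the ordinary calibration. Apparent hemoglobin follows the intact cell fraction when part of a concentrated suspension is replaced by lysate spun clear of debris, which is why hemolysed blood needs an extra check. Your samples and calibrator contain only intact cells, with no lysate preparation involved, so that problem cannot arise.

1. Dilute the calibrator to cover your concentration range, and confirm its values with a standard hemoglobin assay.
2. Keep temperature, oxygenation and geometry consistent, and stir gently so the cells don't settle.
3. Divide each amplitude by the laser fluence and receiver gain.
4. At both wavelengths, write normalized amplitude = k × (εoxy × Coxy + εdeoxy × Cdeoxy), where the ε values are tabulated extinction coefficients and k comes from your calibrator.
5. Solve for the two concentrations and add them, checking the response against your calibration series.

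A lower reading in your diluted tubes reflects less hemoglobin per volume, just as you intend. Report the calibrated values as total hemoglobin, with no lysis correction.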